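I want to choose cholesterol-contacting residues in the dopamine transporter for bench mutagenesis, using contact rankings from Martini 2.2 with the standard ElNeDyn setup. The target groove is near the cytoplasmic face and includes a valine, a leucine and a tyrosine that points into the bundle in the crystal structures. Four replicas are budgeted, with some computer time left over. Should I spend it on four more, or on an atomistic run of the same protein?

A contact ranking depends on which pieces face outward, and your setup secures only the frame that carries them. Where a model lets a piece face the wrong way, repeating the calculation reduces noise and keeps the bias.

In this protein family, a tyrosine that belongs against the core can rotate into the lipid while the ElNeDyn backbone stays convincing, and cholesterol binding changes considerably. Your ring could then collect false contacts or screen its neighbours from real ones. You might spend months making the wrong mutants.

Choose the atomistic run, and use it as a reference for side-chain orientation. For every bulky residue around the groove, measure how far its tip lies from a core backbone position, after mapping to beads. Compare this with a coarse-grained pilot lasting a few microseconds. A residue that stays inward in the crystals and the atomistic run, but stays outward in the pilot, needs a restraint on that distance. Take the target from the reference and start the force constant at RT divided by the atomistic variance. Then start your four replicas from the correct orientation, keep the restraint on for their entire length, and rank contacts from those.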